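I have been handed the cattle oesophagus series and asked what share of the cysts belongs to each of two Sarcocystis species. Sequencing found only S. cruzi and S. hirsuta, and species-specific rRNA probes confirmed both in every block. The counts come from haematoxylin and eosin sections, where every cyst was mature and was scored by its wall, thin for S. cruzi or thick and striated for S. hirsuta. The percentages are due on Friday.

With two related parasites and two rRNA probes, I need to think about the denominator. Trouble arises when each species is counted by its own probe. One probe can behave well in controls and still leave parasites unlabelled in a mixed infection, so they drop silently out of the sum. In that case I would want a genus probe on a neighbouring section of every block, and I would leave any gap unassigned.

Here, though, the probes only confirmed presence. The numbers come from a routine stain that shows both kinds of cyst on the same slide, and every cyst was identified by its wall. A cyst that failed to bind a probe would have been counted anyway. The two counts already add up to all the cysts seen, so genus staining would add nothing to this calculation.

I will divide each species' count by the sum for each animal, and give the raw counts and the usual confidence intervals alongside. I will label the results as shares of cyst profiles in the sections examined.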